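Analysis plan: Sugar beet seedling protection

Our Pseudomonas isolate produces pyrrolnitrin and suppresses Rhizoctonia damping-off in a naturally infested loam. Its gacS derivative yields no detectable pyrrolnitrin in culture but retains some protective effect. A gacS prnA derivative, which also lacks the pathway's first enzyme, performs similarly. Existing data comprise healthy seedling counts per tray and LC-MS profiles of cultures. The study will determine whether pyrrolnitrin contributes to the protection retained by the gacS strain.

Rationale. The existing comparison cannot exclude pyrrolnitrin at any sample size. Both strains retain the later enzymes, which may remain sufficiently active without GacS to finish an intermediate obtained in the loam. Evidence for such bypass in soil is sparse and comes from another pathway, so we treat it as a possibility to test.

Strains. We will map the intermediates from 7-chlorotryptophan through aminopyrrolnitrin and note which could persist and enter cells. To block conversion downstream of all of them, we will delete prnD in frame in the gacS background.

Primary comparison. The gacS, gacS prnA and gacS prnD strains will be randomized to trays of the same unsterilized loam, alongside untreated controls. With tray as the unit, we will estimate differences in healthy seedling proportion and their confidence intervals. The deciding contrast is gacS prnD against gacS.

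Feeding assay. Each strain will be cultured with and without candidate intermediate, at a dose first shown to be noninhibitory. Solvent and intermediate-only controls will be included. Outcomes are fungal inhibition and pyrrolnitrin measured by LC-MS. If no suitable intermediate is identified, we will begin with wild-type extract diluted to inactivity.

Decision rules.

1. Production from external precursor will be judged probable if only the prnD deletion lowers protection and feeding rescues gacS and gacS prnA but not gacS prnD.
2. Internal synthesis will be judged likely if both deletions lower protection.
3. Pyrrolnitrin will be judged probably dispensable in this loam if neither does.

Verification. We will complement prnD, compare root populations, and measure intermediates and pyrrolnitrin in rhizosphere samples. Cross-feeding assays will use only donors incapable of making pyrrolnitrin.

Reporting. Production in soil will be described as inferred unless detected directly. If the prnD mutant cannot be obtained, we will report prnA as dispensable and the contribution of pyrrolnitrin as undetermined.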